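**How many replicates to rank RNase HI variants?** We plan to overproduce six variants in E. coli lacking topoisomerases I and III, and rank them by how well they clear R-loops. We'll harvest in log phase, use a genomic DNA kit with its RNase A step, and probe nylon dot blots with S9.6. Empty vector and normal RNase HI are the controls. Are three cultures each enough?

**Best answer:** Your ranking equates everything a reagent detects with one substance. If something else contributes, the total runs high, and replicates only reproduce the excess. In grass pots, a treatment can seem to change the grass's fungal pathogens when the responding fungus probably lives on moss.

Your extra contributor is double-stranded RNA, which S9.6 binds and RNase A can leave behind. You would overestimate hybrids, and could rank variants by their RNA contamination.

Your controls won't reveal this, because the RNA signal can itself be strongest in the mutant and fall with RNase HI overproduction. Start with three cultures, but budget two 300 ng aliquots from each. Give both 2 units of RNase III, add RNase H to one, and incubate for three hours at 37°C. Clean up and spot equal amounts on one membrane. Rank only the signal that RNase H removes, and let its scatter decide whether you need more cultures.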